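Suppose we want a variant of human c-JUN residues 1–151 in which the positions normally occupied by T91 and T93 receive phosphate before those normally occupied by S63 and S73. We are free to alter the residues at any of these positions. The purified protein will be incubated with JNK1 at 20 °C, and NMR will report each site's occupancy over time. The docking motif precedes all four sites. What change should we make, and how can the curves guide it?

Start with how a curve arises. If a site is modified with roughly first-order kinetics, its occupancy is f(t) = 1 − exp(−kt), and its half-time is ln(2)/k.

As a working approximation, write k as a local-sequence factor multiplied by a position factor. Let S be the sequence advantage of the serine segment over the threonine segment, and P the advantage of the near position over the far one.

1. Measure a wild-type time course, fit each site, and average the rates within each pair. The ratio of serine-pair rate to threonine-pair rate is R1 = S × P. This alone cannot separate S from P, which is why the native order is no evidence that distance controls it.
2. Exchange the two segments, including their flanks. Keep them downstream of the docking motif, because upstream sites are strongly suppressed and would introduce another effect.
3. Measure that protein under identical conditions. The serines now occupy the far position, so the same ratio becomes R2 = S/P.
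4. Solve to obtain S = √(R1 × R2) and P = √(R1/R2).
5. Inspect the individual curves too, since averaging can conceal a mixed order.

The far position leads in the exchanged protein when R2 exceeds 1, which means S exceeds P. Purified c-JUN meets this condition: the serines remain ahead after relocation, with S63 slightly slowed. Position contributes little, and bringing the motif nearer the threonines does not accelerate them. Exchanging only the acceptor residues is also inadequate, as it gives a mixed order, which hints that the flanks matter.

The balance of S and P is not agreed between laboratories, so base the design on your own two ratios. If R2 is close to R1, sequence rules, and the segment exchange is your variant. If R2 is close to 1/R1, position rules, and you should tune spacing. If it lies well between them, vary both.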